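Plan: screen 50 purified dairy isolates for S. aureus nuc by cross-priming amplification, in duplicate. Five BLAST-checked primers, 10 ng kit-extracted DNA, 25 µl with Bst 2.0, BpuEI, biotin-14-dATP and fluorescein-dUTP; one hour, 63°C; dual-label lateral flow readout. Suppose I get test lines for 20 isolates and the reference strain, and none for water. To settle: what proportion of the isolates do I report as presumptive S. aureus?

Because both labels enter as nucleotides, your strip responds to any newly made DNA carrying biotin and fluorescein, whatever its sequence. Primer artefacts could therefore give a line, as could the template-independent synthesis that Bst can perform alongside a restriction enzyme. Both should also occur in water, though, and your water is clean.

Water cannot reveal labelling of the genomic DNA itself. BpuEI could cut it during setup, before fading at 63°C, and Bst could extend from nicks or annealed ends, incorporating both labels without any nuc being present. To change your count, this would have to produce a visible line from 10 ng of unrelated DNA. Here the other 30 isolates are informative: they had the same extraction, DNA input and enzymes, yet gave no line. BpuEI sites and nicks occur in any bacterial DNA preparation, so substantial background labelling should have turned nearly everything positive. Isolate-specific mispriming remains possible, but with checked primers it is an unlikely explanation for 20 positives.

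Unincorporated labels could also hide positives, since free biotin-dATP and fluorescein-dUTP compete for the strip's binding sites. However, every tube has the same load, the reference strain reads positive, and 10 ng is roughly three million S. aureus genomes, so true positives should be well above the detection limit.

I would report 20 of 50, or 40%, as presumptive S. aureus, provided the duplicates agree and the strip control lines developed. Describe them as nuc-positive by cross-priming amplification, and use MALDI-TOF or an independent PCR if you need confirmed identifications.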